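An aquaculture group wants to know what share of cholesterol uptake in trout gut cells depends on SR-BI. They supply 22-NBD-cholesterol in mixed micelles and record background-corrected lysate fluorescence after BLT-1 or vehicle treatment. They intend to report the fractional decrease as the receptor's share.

Let R be probe entry through SR-BI and P all other entry. Blocking a fraction b of R gives:

Fractional decrease = bR/(R + P).

Both routes depend on the probe. If P dominates, the decrease approaches zero regardless of replication. This may explain why, in micelle-fed Caco-2 cells, BLT-1 leaves NBD unchanged but lowers 21-methylpyrenyl-cholesterol uptake by over 60%.

Reports are mixed, so pilot both in trout cells and size the experiment on whichever responds. Before assuming NBD is passive, test ezetimibe and receptor knockdown: high-dose ezetimibe can reduce its entry in Caco-2 cells, and SR-BI deletion can in mouse macrophages.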